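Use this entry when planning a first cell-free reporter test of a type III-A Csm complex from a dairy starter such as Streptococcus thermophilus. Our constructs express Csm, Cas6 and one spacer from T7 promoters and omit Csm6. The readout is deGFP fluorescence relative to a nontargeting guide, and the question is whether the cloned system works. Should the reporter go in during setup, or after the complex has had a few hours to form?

Put it in during setup. Delaying the reporter can abolish repression by Ligilactobacillus salivarius Csm without Csm6. That effect is unexplained and narrowly documented, so for dairy complexes it is a risk to check.

1. Prepare several guides, including early transcript targets without a flank complementary to the crRNA tag. Site choice alone can conceal activity.
2. Combine 1 nM Csm plasmid, 0.5 nM P70a-deGFP, 0.2 nM P70a-T7rnap and 0.5 mM IPTG in one step. This can expose repression that a delay would hide.
3. Read for 16 hours at 29°C, subtract a mix-only blank and divide by the corrected nontargeting endpoint. This puts all guides on one scale.
4. Before logging a negative, test the best candidate and the nontargeting guide with and without the delay, in triplicate. Use one lot of mix so that lot differences cannot mimic a timing effect.
5. Look at raw fluorescence, because ratios conceal weak controls. If the delayed control collapses, try a shorter wait or fresh mix.
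6. If neither timing works, inactivity is still unproven, so move on to more guides and a direct RNA cleavage assay.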